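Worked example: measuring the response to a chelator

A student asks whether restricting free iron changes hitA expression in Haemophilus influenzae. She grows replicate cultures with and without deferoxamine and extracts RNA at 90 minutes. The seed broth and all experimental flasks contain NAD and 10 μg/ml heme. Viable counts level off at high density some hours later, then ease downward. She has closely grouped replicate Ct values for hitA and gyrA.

In heme-starved cultures, a modest late decline casts doubt even on RNA collected at peak counts, and calls for a richer seed before measurement. These cells, however, had ample heme throughout. Their decline follows ordinary entry into stationary phase and gives no reason to reject the earlier RNA.

The standard analysis therefore applies. Calculate ΔCt as hitA Ct minus gyrA Ct, then ΔΔCt as the chelated ΔCt minus the untreated ΔCt. Relative expression is 2^(−ΔΔCt), which should be reported with its variation among cultures.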